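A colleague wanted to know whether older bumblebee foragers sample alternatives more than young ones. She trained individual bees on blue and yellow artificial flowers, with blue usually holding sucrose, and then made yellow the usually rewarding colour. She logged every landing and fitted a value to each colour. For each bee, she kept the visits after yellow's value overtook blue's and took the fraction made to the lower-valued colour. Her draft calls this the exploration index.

The index cannot yet carry that name. In the window she kept, nearly every counted landing is on blue, the trained colour. A bee that is simply set in her ways will therefore look adventurous. The crossing of fitted values does not mark the end of a colour habit, which may fade much more slowly.

She should restore the training visits and, once performance has levelled off, calculate the fraction of landings on the lower-valued colour. Habit and reward both favour blue there, so departures are cleaner evidence of sampling. She should then split the later visits into blue landings when blue is valued lower and yellow landings when yellow is valued lower, reporting each over its number of opportunities. Expect few opportunities for the latter.

An age difference in both phases would fit more random choice. One confined to blue after the swap would suggest habit or slower relearning.

This reasoning is not an established correction. She can check it by simulating more habitual bees and more random bees on her schedule and seeing whether the analysis distinguishes them.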